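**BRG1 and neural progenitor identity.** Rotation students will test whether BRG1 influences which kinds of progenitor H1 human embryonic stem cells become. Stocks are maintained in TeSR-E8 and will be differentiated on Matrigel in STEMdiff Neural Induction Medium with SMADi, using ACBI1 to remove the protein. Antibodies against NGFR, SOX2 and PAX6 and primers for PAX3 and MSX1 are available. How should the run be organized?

1. Give 0.5 µM ACBI1 or vehicle in TeSR-E8 on day −1. Waiting until induction misses the crest and dorsal shift, although BRG1 disappears quickly.
2. On day 0, plate 200,000 single cells/cm² in induction medium with SMADi, 10 µM Y-27632 and compound, because depletion must span this transition.
3. Replace medium, SMADi and compound daily until day 9, since BRG1 returns within a day of withdrawal.
4. To assess identity, measure PAX3 and MSX1 for dorsal character, and count NGFR-positive, SOX2/PAX6 double-negative cells as crest.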